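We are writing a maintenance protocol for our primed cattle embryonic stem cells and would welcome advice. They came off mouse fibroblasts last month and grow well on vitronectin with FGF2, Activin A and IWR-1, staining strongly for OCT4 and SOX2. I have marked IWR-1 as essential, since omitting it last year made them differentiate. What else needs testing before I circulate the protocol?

Last year's omission was done with fibroblasts in the dish, and they probably supplied the WNT that IWR-1 opposes. Your present cultures may hold OCT4 and SOX2 without it for at least four passages.

Grow two lines with and without IWR-1, each with and without 3 µM CHIR99021 to activate WNT. Stain after four to five passages. Loss confined to CHIR99021 alone means the cells remain responsive, but background WNT is too weak to disturb them. Experience differs among labs, so confirm this before changing your entry.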